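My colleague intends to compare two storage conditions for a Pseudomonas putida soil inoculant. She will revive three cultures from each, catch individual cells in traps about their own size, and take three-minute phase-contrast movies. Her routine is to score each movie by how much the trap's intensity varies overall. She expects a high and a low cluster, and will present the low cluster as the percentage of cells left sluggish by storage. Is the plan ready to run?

The imaging can go ahead, but the percentage needs another step. In SU8 hydrodynamic traps, E. coli and Salmonella move vigorously for a while, then weakly, then vigorously again. A capable cell caught mainly in a weak spell joins the low cluster. Her organism needs checking for the same behavior, and three agreeing cultures would not settle it, since each would carry the same error.

She should trim entry and exit from each intensity record and move a 5-second window through the remainder, calculating M(t) = SD(window)/SD(empty trap), where SD is standard deviation. The essential step is to look at these curves for the low cluster. If many climb to the high cluster's level, her percentage overstates the lastingly sluggish cells. If they remain low in longer movies too, she can keep her original scores and compare those cells with dead and motor-stopped controls under the same flow.

I would approve the plan with this addition, and ask for two figures per storage condition beside the movie length: time spent sluggish, and cells sluggish throughout.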